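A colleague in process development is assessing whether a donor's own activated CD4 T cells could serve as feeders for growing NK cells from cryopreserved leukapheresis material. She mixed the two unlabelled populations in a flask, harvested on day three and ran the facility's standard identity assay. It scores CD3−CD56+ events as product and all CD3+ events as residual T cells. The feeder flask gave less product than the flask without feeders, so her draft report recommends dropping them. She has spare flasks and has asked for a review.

The product shared a flask with activated T cells, yet the assay treats any CD3 signal as proof of T cell identity. NK cells can acquire that protein during contact, and may become dim for CD4 as well. Up to roughly two fifths can be affected. Each one is subtracted from her product and added to her impurity, an error that the feeder-free flask escapes. The recommendation should wait for a recount.

Because the spare flasks contain no tracking dye, she needs to recognise NK cells by what they express. She should disperse the cells with EDTA and pipetting, stain for viability, CD56, CD16, NKp46, CD3 and CD4, and draw a tight live singlet gate. Next she should select CD56+ cells that have either NKp46 or CD16. CD56 by itself lets in some activated T cells, and insisting on CD16 misses some NK cells.

The CD3 versus CD4 plot comes at the end, and its boundary matters most. She should retain negative and dim events and reject those as bright as the T cells from the same flask. Setting the line on the feeder-free sample or a fluorescence-minus-one tube would repeat the mistake. Strong staining for both lineages points to conjugates.

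She should then recount every flask this way and give the loss from the old assay, 1 − (strict count/inclusive count), donor by donor. If she sorts the product, reasonable starting targets are at least 95–98% of live cells with NK markers and below about 0.5% T cells or conjugates.

Support for this dye-free gate is limited, and CD4 transfer is presumed. Where the populations overlap, she should sort the CD3-dim fraction, look for single cells under the microscope, and check that CD5, CD4 and CD40LG RNA is low relative to sorted T cells. In the next run, labelling NK cells with CFSE before they enter any flask, and keeping a T-only flask, would let her test the gate directly.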